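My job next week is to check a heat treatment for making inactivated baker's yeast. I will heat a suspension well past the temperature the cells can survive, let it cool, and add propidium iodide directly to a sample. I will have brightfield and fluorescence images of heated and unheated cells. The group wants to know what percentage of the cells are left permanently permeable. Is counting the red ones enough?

The dye goes onto whole cells after a lethal treatment has ended, and the only cells I need to find are those that stay permeable. That is what ordinary dye exclusion measures.

I would need more if I were looking for wounds in living yeast. Under mild SDS, few cells take up dye in a short assay, although most later develop the chitin spots associated with wounds. Adding EGTA raises uptake greatly. It may block resealing or it may worsen the damage, so neither figure is an exact wounding rate. And if I were digesting walls for Annexin V staining, bud scars would show signal even in unstressed cells. I would then add Calcofluor white and count only patches outside chitin rings.

Neither problem touches this job. There is no digestion and no Annexin V, and any cell that leaked briefly and closed again belongs among my negatives. EGTA would only add a second treatment to the one I am checking.

These are my steps:

1. I will split one suspension, heat one portion, and otherwise handle both alike.
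2. Once the heated portion is cool, I will stain both by our usual propidium iodide protocol, keeping some of each unstained to check autofluorescence.
3. I will choose fields in brightfield and photograph them all with the same fluorescence settings.
4. I will set one threshold from the controls and apply it throughout, with a consistent rule for counting attached buds.
5. For each sample, I will divide red cells by total cells and multiply by 100.
6. I will repeat this with independent suspensions and report heated and unheated values side by side.

The result will be labeled as the percentage of cells permeable after heating. I am going ahead with the plain red-cell count.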